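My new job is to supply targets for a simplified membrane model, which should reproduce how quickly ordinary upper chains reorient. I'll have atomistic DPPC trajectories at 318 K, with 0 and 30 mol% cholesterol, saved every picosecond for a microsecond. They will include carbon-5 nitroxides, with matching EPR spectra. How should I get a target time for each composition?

Sampling would be the obvious worry, but a microsecond is long for nanosecond wobbling. What bothers me is that the handiest numbers are indirect. A tag's pace needn't track its neighbours', and the room available for motion doesn't determine its rate.

Using the label's slowdown could make my cholesterol model too sluggish. Converting order to time with a fixed-diffusion cone could make it relax too quickly. Either error would get built into its friction parameters.

In simulated fluid DPPC, cholesterol can order carbon 5 strongly with almost no change in effective time, while the nitroxide slows about twofold. That is unexplained, and other groups' results are mixed, so I'll check it in these runs. I'll follow the normalised cross product of the two C–H bonds at sn-2 carbon 5 and fit its second-rank correlation function with two exponentials and a plateau. Each composition then gets two separate targets: order from the plateau's square root, and time from the weighted mean decay.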